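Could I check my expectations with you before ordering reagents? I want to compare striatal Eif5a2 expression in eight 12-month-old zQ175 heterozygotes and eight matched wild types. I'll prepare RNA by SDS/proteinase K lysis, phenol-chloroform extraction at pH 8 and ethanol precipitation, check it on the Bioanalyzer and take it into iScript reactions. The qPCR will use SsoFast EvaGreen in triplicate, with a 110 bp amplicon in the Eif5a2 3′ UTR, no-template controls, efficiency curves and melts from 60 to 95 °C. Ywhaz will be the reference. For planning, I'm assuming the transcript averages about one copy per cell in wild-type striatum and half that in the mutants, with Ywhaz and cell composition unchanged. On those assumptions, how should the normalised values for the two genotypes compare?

Let's follow what ends up in the tube. SDS and proteinase K release both RNA and DNA. At pH 8, phenol-chloroform leaves both in the aqueous phase, and ethanol precipitates both. With no DNase step, we carry genomic DNA into the qPCR, where a short 3′ UTR amplicon will almost certainly be identical in the gene and the cDNA. The melts will look clean, the no-template controls will be blank, and the Bioanalyzer can still show excellent RNA.

Is there enough DNA to matter? Each diploid cell gives us two double-stranded gene copies, or four template strands. One transcript gives us at most about one cDNA strand. With equal recovery and perfect reverse transcription, we have 4 + 1 = 5 in wild types and 4 + 0.5 = 4.5 in mutants, a ratio of 0.90. At 50% reverse transcription efficiency, we get about 0.94. Even losing three quarters of the DNA only brings us to 0.75. Ywhaz is abundant enough that its signal remains mostly cDNA, so normalising won't cancel this.

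As planned, we should expect mutants at roughly 0.9 to 0.95 of wild type, a difference of only about 0.1 to 0.15 cycles. The real halving would probably look like no change.

To recover the expected 0.5, let's order DNase, use acid phenol or an RNA column, and choose intron-spanning primers if possible. We should also run no-RT controls for each sample, aiming for at least five cycles between them and the matching cDNA reactions.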